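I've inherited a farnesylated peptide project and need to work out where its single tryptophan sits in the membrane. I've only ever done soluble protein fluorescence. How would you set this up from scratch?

Establish burial first, then measure depth, since farnesyl can insert while the Trp stays in water.

1. Extrude 100 nm POPC vesicles, including 20% POPG if the peptide is basic.
2. Titrate 2 µM peptide with up to 1 mM lipid, exciting at 295 nm and scanning 310 to 450 nm. Subtract matched vesicle blanks, because scattering distorts spectra. A shift from 350 towards 330 nm suggests insertion.
3. Compare acrylamide quenching (0 to 0.2 M, corrected for absorbance) in buffer and at saturating lipid. Protection supports burial.
4. If it's buried, compare vesicles containing 50 mol% 6,7-, 9,10- or 11,12-dibromo PC. The strongest quencher marks the approximate depth.

If nothing changes, check binding by vesicle flotation, because farnesyl alone is a fairly weak anchor.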